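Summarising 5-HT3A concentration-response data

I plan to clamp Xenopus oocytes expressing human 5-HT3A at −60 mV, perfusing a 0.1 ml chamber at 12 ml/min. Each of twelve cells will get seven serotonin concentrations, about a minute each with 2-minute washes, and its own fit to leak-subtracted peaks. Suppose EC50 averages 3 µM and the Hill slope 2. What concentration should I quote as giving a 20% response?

For a Hill curve, the concentration giving a fraction f of the maximum is EC50 × [f/(1 − f)]^(1/n). Fitting each cell separately avoids the flattening caused by pooling cells with different midpoints, so the mean slope is suitable here.

Rundown or incomplete recovery from desensitisation could depress later responses. In an ascending series, this would mainly lower the maximum and the fitted EC50. However, two-minute washes amount to about 240 chamber volumes, and most desensitisation follows the highest concentrations, which are already near the plateau. A 10% loss of maximum would move the true 20% concentration by only roughly 6%. Changing the answer materially would take a much larger loss, which nothing here suggests and a repeated reference application would reveal. Solution exchange is also adequate, with a nominal chamber turnover of half a second, especially for the slowly rising responses near the foot of the curve.

The concentration to quote is 3 µM × (0.2/0.8)^(1/2), or about 1.5 µM serotonin, as the EC20 for peak current at −60 mV. Its uncertainty can be obtained by making the same calculation for each of the twelve cells.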